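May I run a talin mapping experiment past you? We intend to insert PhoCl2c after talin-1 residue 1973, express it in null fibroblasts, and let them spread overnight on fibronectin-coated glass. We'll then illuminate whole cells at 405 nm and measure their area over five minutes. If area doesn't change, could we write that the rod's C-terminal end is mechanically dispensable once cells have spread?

Your sentence would rest on an unchanged readout after an unverified break. A molecular connection can go on transmitting force after the signal meant to open it, and then even an essential part seems expendable.

That is a real prospect with PhoCl2c. Both it and the original PhoCl fail to produce collapse in talin under lengthy illumination near 1,000 mW/cm². The explanation is unknown, but rapid release can't be inferred from talin being taut. Your site adds a second route to the same false negative: even a true disconnection after 1973 mainly destabilizes large peripheral adhesions, which total area could miss.

Make the break with AsLOV2(V416L)-Zdk2. The pair endures talin-scale tension for minutes in the dark, and this variant's slow reassociation makes it the surest to disrupt. Repeated 458 nm pulses at about 3 mW/cm², with four scan iterations, are the place to start. Build a split after residue 447 as your positive control, which should collapse within tens of seconds, and use light-insensitive AsLOV2 as the negative. For the 1973 split, follow both fragments in separate colors, score large peripheral adhesions individually, and test under applied stress before writing "dispensable."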